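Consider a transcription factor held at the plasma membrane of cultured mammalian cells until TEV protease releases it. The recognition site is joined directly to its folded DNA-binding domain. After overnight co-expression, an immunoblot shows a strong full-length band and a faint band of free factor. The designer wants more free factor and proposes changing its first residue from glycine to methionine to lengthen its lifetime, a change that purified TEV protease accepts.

The full-length band comes from molecules that escaped cutting, and a neighboring fold can leave most uncut overnight. When cleavage is this slow, methionine may almost stop it: an uncut fraction R becomes R^f, where the relative rate f may be roughly 0.1. Instead, retain glycine and add a charged spacer of about ten residues before the domain. This can give nearly complete cleavage while preserving the product. Because support comes from a few fluorescent reporters, compare both designs at one subsaturating protease dose, checking that precursor disappears and free factor accumulates.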